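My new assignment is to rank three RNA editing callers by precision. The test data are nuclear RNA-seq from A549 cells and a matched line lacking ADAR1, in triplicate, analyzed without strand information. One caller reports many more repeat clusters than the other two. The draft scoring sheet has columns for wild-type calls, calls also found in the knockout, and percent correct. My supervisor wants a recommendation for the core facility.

What would make a call wrong? It would have to persist where editing cannot happen, and this knockout still has ADAR2. Nuclear RNA is full of introns, where ADAR2 edits repeats across many transcripts, possibly keeping close to half the cluster signal. Scoring that overlap as error would punish the most sensitive caller.

So I will request a line lacking both enzymes. I will define clusters in pooled wild type and recount E = G/(A+G) over the same regions in each genotype, skipping poorly covered ones. A cluster is true if 1 − E(double)/E(wild type) reaches 0.85, whatever ADAR1 loss alone does. It is false if essentially unchanged in the double knockout, and otherwise ambiguous.

Meanwhile, reproducibly reduced calls count as ADAR1-dependent. Persistent ones remain unresolved unless variants or misalignment explain them. I will bound precision by counting unresolved calls first as wrong, then as right.

Findings on surviving editing differ between labs. To gauge ours, I will call clusters afresh in the knockout and see how far A-to-G and T-to-C outnumber C-to-T and G-to-A.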